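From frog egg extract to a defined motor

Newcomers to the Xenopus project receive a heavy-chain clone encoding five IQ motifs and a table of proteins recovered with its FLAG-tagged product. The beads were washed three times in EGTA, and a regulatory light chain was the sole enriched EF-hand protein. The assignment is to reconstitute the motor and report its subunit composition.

1. Treat the table as a list of wash-resistant partners. Neighboring motifs differ in affinity, and calmodulin may disappear completely despite occupying most sites of the active motor in EGTA.
2. Perform side-by-side captures with 1 mM EGTA and 1 mM calcium, each against bait lacking the neck. Calmodulin may show up only with calcium. Carry it forward either way.
3. Express the motor with both candidates and include free calmodulin throughout purification to replace what dissociates.
4. Measure gliding in EGTA while varying each chain separately and then together, using roughly 0–10 µM calmodulin. This is the deciding test, because the pattern is known from few motors. Faster movement suggests that vacancies are filling.
5. If surplus regulatory chain lowers the rescued speed, rely on its coexpression and supplement only with saturating calmodulin. The two probably compete.
6. Pellet the motor with actin and determine the light-chain ratio against purified standards. Get the total from the gently crosslinked complex's mass, since similarly sized chains cannot be told apart by that mass alone.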